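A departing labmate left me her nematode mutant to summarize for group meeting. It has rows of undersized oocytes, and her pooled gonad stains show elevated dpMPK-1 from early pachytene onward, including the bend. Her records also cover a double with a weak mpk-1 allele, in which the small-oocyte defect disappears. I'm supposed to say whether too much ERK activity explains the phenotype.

Most people would start by proposing excess signaling, and here I will too. I'd hesitate over loop-only staining, since rskn-1 loss gives that while dampening activated Ras and exacerbating weak mpk-1. I'd also distrust an argument resting on lip-1, given the conflicting germline reports. But this signal starts in early pachytene, where premature activation is linked to small oocytes, and weakening MPK-1 removes the defect. I'll plot intensity by region beside oocyte size for the singles and double, and report increased output for oocyte growth.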